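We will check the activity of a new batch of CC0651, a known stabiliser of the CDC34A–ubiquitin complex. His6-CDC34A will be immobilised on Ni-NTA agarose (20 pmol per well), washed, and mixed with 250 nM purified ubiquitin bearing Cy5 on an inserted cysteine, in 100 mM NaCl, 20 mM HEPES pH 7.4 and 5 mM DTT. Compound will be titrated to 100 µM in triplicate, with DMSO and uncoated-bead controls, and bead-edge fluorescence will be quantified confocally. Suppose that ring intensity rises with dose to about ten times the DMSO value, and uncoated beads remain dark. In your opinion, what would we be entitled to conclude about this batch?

The detail to notice is that the microscope detects Cy5, so a ring reports ubiquitin binding only if the dye reaches the bead because of the protein it is attached to. Cyanine dyes can stick to hydrophobic surfaces, and one might wonder whether the compound makes the coated beads attract the label itself.

For that to explain the result, the stickiness would have to require both enzyme and compound, and grow with dose to ten times the baseline. Ordinary adsorption of Cy5 to CDC34A would already be present in the DMSO wells. Binding to agarose or nickel, or deposition of fluorescent precipitate, should also show on the uncoated beads, which stay dark. What remains is a dye-binding site created specifically by the compound, strong enough to capture a purified conjugate present at only 250 nM. Nothing here points to such a site.

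By contrast, the expected mechanism accounts for every observation. Free ubiquitin binds CDC34A weakly, so little should be captured at 250 nM in DMSO. CC0651 occupies a pocket formed between the two proteins and strengthens their association, so more ubiquitin should collect at the bead edge as the dose rises. The near-neutral buffer and moderate salt suit that interaction. Because this is a batch check of a compound with an established mechanism, the dye explanation is too remote to warrant further controls.

You would be entitled to conclude that the batch is active and stabilises the CDC34A–ubiquitin complex in a dose-dependent manner. Report the titration with its triplicate spread, and give an apparent EC50 if the curve approaches a plateau. The tenfold rise is the signal window under these conditions, while the EC50 is the figure to use for comparing potency with other batches. On this result, the batch passes its activity check.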